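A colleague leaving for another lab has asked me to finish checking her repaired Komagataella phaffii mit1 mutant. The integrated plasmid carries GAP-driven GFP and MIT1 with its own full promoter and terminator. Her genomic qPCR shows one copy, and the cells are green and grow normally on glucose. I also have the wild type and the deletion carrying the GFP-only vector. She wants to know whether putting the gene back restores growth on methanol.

Seeing GAP and MIT1 on one map makes me check which promoter drives what. Trouble arises when GAP is the activator's only source. The native gene normally rises sharply on methanol, and a single GAP-driven copy falls short, leaving weak target expression, slow growth and delayed formaldehyde removal. That design would call for a copy-number series.

Here GAP drives only GFP. MIT1 has its own promoter, so it should be induced when the cells need it. This is an ordinary complementation test, and I'll run it the ordinary way.

1. I'll streak all three strains for single colonies, confirm the integration junctions by PCR, and check that the MIT1 insert has been sequenced. Her copy-number result already covers the question of tandem insertions.

2. I'll start three independent glucose precultures of each strain and harvest them in exponential phase, so that they enter the test in comparable condition.

3. I'll wash the cells in carbon-free medium, because leftover glucose would both repress the methanol genes and support some growth.

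4. I'll inoculate minimal medium containing 0.5% methanol at an OD600 of 0.1 and shake at 30°C, using identical flasks and volumes. A set without carbon will show how much growth comes from reserves.

5. I'll read OD several times daily for about three days, diluting into the instrument's linear range. The slope of ln(OD) against time during exponential growth gives the growth rate.

6. I'll compare rates, lags and final densities, showing the spread among replicates.

If the repaired strain follows wild type while the vector-only deletion fails to grow, I'll tell her that MIT1 complements the defect. If it doesn't, I'll recheck the construct and try an independent transformant. Nothing about this design requires building extra-copy strains, so I can streak the plates today.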